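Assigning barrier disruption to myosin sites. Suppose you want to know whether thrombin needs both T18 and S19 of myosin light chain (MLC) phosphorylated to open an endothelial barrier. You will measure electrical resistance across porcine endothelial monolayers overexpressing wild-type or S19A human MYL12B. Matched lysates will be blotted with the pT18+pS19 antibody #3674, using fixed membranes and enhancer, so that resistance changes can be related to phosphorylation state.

On these immunoblots, #3674 gives a band for S19A that carries a phosphate only at T18. Similar bands in your two cultures can therefore represent different phosphorylation states.

1. Include thrombin-treated vector and T18A/S19A monolayers. You need them to distinguish endogenous signal from signal that depends on the introduced T18.
2. Separate every lysate on both standard and Phos-tag gels. Standard gels merge the forms, while Phos-tag leaves unphosphorylated MLC lowest, singly phosphorylated MLC next and doubly phosphorylated MLC highest.
3. Probe one blot for total MLC and its twin with #3674, so that each phospho-signal can be placed on the ladder.
4. Score an S19A band as pT18 alone when it migrates with one phosphate and is lost in T18A/S19A. Scoring it as two would falsely link any resistance drop to di-phosphorylation of the mutant.
5. Measure endogenous di-phosphorylated MLC separately, since those molecules retain both sites and could contribute to barrier opening.
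6. Compare resistance with these assignments. If S19A monolayers open while endogenous di-phosphorylation persists, do not conclude that the second phosphate is dispensable.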